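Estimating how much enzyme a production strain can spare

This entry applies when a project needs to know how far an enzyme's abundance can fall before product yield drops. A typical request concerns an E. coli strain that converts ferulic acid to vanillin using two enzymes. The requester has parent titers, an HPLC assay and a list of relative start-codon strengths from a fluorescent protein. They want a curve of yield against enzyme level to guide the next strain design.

A start codon's measured strength depends on the gene it begins. Values can shift severalfold and reverse order between genes, even behind identical upstream DNA. Using the fluorescent protein's numbers as the horizontal axis could therefore scramble the curve and misplace the threshold. Generate and measure the levels on the enzyme itself.

1. Examine the early coding region for additional in-frame starts. These may maintain expression regardless of your edit.
2. Randomize the enzyme's start using primers with three N positions, because codons that look useless in a reporter may fill gaps in your curve. Sequence the pool to detect base bias. To optimize both enzymes later, randomize them together and join them by Golden Gate assembly.
3. Pick n = ln(1 − P)/ln(1 − f) colonies, where f is the fraction in a desired range and P is the chance of finding one. Three acceptable codons out of 64 require 63 colonies for 95%. Two genes give 4,096 combinations, so use a cheap prescreen for those.
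4. Record product, intermediate and biomass beside the unedited parent. Intermediate buildup suggests that the following enzyme is limiting, while biomass exposes poor growth.
5. Sequence clones spanning the output range, including several with full yield. Rebuild and retest them to exclude unrelated mutations.
6. Quantify the enzyme protein in each, piloting a wide dilution series because any construct may be unexpectedly strong or weak. Use a deletion as the blank, since a supposedly silent codon may express. Transcript levels will not suffice, as protein can rise in an edited operon while mRNA stays constant.
7. Plot yield against measured protein and read off the lowest level that preserves yield.

The evidence covers only a few E. coli genes, and many variants may be inactive. If assays are scarce, rank the standard start and its nine single-base neighbors on your enzyme, and check that they span the drop.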